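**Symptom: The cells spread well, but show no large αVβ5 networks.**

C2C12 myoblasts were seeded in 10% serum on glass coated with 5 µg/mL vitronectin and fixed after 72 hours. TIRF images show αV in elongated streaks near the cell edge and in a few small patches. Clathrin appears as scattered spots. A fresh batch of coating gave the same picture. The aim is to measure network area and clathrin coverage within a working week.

**The likely cause is the coating.** Vitronectin binds αVβ5, but gives focal adhesions first, small reticular adhesions around day four, and large networks only by about day ten. Switch to fibrillar collagen I, which gives networks in one to three days.

1. Chill the coverslips and reagents.
2. On ice, combine eight volumes of rat-tail collagen I (3–4 mg/mL) with one volume of 10× DMEM.
3. Add one volume of 10× reconstitution buffer, giving about 26 mM sodium bicarbonate and 20 mM HEPES. Confirm a pH near 7.4.
4. Centrifuge at 9,000 g for 3 minutes at 4 °C.
5. Spread a very thin film with a pipette tip, since TIRF penetrates only about 100–200 nm.
6. Rest the coverslips on ice for 5 minutes, then polymerize for 30 minutes at 37 °C in 5% CO₂.
7. Keep the film wet, seed in 10% serum, and fix after 48–72 hours.
8. Stain αV, stonin1, clathrin and paxillin. Networks are interconnected, contain αV and stonin1, and lack paxillin.
9. Segment networks from αV and stonin1 first. Coverage equals the clathrin-positive area inside this mask divided by the mask's total area.

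**Do not draw the mask from clathrin.** Expect most of the network, perhaps four-fifths, to lack it. That figure is only a rough guide from limited evidence, so measure your own.

**Confirm the fix with controls.** Matrigel should suppress networks while leaving clathrin-coated pits, and β5 depletion should make stonin1 diffuse. Collagen's speed advantage has not been established by a matched, quantified comparison, so score the fraction of cells with networks on both coatings at 24, 48 and 72 hours. The mechanism is unknown, and dilute acidic collagen coatings or serum-free cultures may behave differently.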